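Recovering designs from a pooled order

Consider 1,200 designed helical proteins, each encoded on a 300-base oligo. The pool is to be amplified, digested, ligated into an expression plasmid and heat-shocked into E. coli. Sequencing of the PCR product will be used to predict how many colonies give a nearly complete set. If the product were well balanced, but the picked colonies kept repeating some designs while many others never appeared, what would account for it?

Design frequencies spread apart during cloning, more than during PCR, even among inserts of identical length. The reason remains unknown, although designs might insert or grow unequally, or the colonies might descend from too few transformants. An amplicon prediction is thus a best case, too high by anywhere from about ten percentage points to nearly half the pool. Additional picks retrieve few badly depleted designs. Instead, scrape many more colonies than you will pick, sequence their plasmids, and simulate picking with undetected designs counted as missing. Pick from reserved plates to that forecast, or attempt a fresh cloning if it cannot reach your goal.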